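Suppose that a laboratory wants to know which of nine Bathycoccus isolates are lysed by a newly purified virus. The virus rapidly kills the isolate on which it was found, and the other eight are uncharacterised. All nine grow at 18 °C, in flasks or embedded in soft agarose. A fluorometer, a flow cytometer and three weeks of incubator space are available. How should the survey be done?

The task requires negative answers to be as dependable as positive ones. Yet a negative records only that nothing was seen under the conditions chosen. When a method is selected because it works on the most responsive specimen, its performance on marginal specimens remains untested.

The responsive specimen here is the original isolate, and any of the other eight could be marginal. Experience with Ostreococcus, a close relative, shows the risk. Liquid and agarose assays agree on a highly susceptible host, but on less susceptible ones liquid can miss about half of the lysis seen on plates. More rarely, only liquid reveals it. The reason is unresolved, and the proportion cannot be transferred to Bathycoccus, but flasks alone might well understate the range.

The laboratory should therefore treat host range as possibly dependent on format, and test all nine isolates in both. Split each exponential starter culture, and use one lysate under shared light and temperature. As starting conditions, spot duplicate 3 µl drops on cells in 0.15% agarose and score after seven days. In parallel, mix 10^6 cells with 10^7 particles per ml and follow fluorescence against uninfected controls for about fifteen days. Report the two outcomes separately, marking reproducible conflicts as assay-dependent.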